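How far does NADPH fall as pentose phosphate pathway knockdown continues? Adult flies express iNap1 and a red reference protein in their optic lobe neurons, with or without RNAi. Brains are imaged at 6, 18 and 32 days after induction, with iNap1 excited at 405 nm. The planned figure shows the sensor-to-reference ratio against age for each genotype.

The telling detail is that the sensor spends up to 32 days in cells with impaired redox metabolism. That can extinguish it more than age alone would, although the evidence is slight and the timing unknown.

Each channel records protein fluorescence plus background. After subtracting sensorless tissue values,

R = (A × q)/C,

where A is functional iNap1, q is its NADPH-dependent brightness, and C is reference fluorescence. Losing A therefore mimics losing NADPH.

To separate them, record Rbaseline, permeabilize, and obtain Rmin with 100 µM cumene hydroperoxide, then Rmax with 40 µM NADPH, adjusting these larval doses as needed. All three readings share A/C, which cancels in

(Rbaseline − Rmin)/(Rmax − Rmin).

Values near one suggest saturation, and pH needs its own check. Crucially, as A approaches zero, the denominator vanishes and only noise remains.

Hence you must challenge every genotype at every age and plot only ages at which all remain visible and responsive. List unmeasurable brains by genotype. At day 32, assess damage independently through regional 4-hydroxynonenal staining divided by N-cadherin staining.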